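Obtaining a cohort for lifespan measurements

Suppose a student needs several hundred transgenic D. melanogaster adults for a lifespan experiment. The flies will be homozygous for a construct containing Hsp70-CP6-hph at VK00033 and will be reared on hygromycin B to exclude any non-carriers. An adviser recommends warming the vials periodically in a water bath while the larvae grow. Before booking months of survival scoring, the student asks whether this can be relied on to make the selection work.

Yes. For this cassette, site and copy number, developmental heat shock is an established remedy, provided that the dose suits the genetic background. Without heat, the flies are too poorly resistant for selection, and the cohort can be lost before it ecloses. The success of unheated G418 selection with the same promoter offers no assurance for hph.

Start the crosses on drug food at 25°C. After one day, stand the vials in 37°C water for half an hour, immersed to three-quarters of their height to limit parental deaths. Return them to 25°C and repeat on alternate days for a week. Discard the parents and allow a further fortnight.

Run a heated pilot first, spanning at least 35 to 65 µg/mL, with carriers, matched non-carriers and solvent controls. Select the lowest dose that kills every non-carrier while leaving carrier survival close to that on heated solvent food. Because early heat can itself affect lifespan, give all comparison groups the same baths. Then use the pilot yield to decide how many vials to set up.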